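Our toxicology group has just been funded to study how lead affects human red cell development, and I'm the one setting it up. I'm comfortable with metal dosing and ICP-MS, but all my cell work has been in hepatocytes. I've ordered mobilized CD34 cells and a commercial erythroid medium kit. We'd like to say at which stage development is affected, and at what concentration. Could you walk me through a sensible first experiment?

I'd start with a continuous-exposure dose response sampled over time, then use timed exposures to locate the sensitive stage.

1. Do one untreated practice run. Check that your kit supports terminal maturation, since some only expand progenitors. Expect mostly progenitors through day 7, red pellets around days 10 to 14, and enucleation by days 18 to 21. Feed by dilution, keeping cells below about a million per mL until late maturation.

2. Test lead acetate in complete medium without cells. Lead precipitates with phosphate and carbonate and binds albumin, so measure total and ultrafilterable lead when fresh and after one feeding interval.

3. Let thawed cells recover overnight, then seed at the kit's density with 0, 0.1, 0.3, 1, 3, 10 and 30 micromolar lead in duplicate, plus a sodium acetate control. Maintain the dose at every feed. For scale, 1 micromolar is about 21 micrograms per dL, but plasma usually holds under 1% of blood lead, so medium and blood levels aren't equivalent.

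4. On days 4, 7, 11, 14 and 18, record viability and cumulative expansion. Stain for CD34, CD36, CD71 and CD235a early, then CD235a, CD49d, band 3 and Hoechst from day 11, always with a viability dye. Skip red cell lysis buffer.

5. Make May-Grünwald-Giemsa cytospins each time, because lead disturbs heme synthesis and iron handling. Such disturbances can lower both CD71 and CD49d, making delayed cells look advanced. Whether lead does this is uncertain, so check flow against blinded slide counts, and go by morphology if they disagree. Score nuclear condensation and cell size, since low heme alters color. Measure hemoglobin per cell and, if possible, ALAD activity, a sensitive sign that lead is acting.

6. Repeat to reach three donors, each compared with its own control. Fit dose responses to absolute numbers at each stage, since percentages can make cell loss look like a block.

Then apply an effective but sublethal dose during days 0 to 7, 7 to 11, or 11 to 18 only, measuring cellular lead to check carryover. If the effect is early, BFU-E and CFU-E colony assays will narrow it further. Reserve vials from the same donors now.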